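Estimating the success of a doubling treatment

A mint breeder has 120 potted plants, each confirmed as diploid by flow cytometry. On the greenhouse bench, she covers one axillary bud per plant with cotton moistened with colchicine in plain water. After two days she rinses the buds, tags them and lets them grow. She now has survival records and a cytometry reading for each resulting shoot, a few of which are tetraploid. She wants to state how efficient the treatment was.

Data like these arise when colchicine disrupts the spindle in dividing cells, leaving them with twice their former chromosome number. A shoot built from doubled cells reads as tetraploid, while one built from both doubled and undoubled cells reads as mixoploid.

Similar shoots can appear without any drug when excised nodes are shaken for days in liquid medium containing solvent. In that setting, a low yield can be credited to the drug only if it exceeds the yield of a matched solvent-only control. These buds, however, stayed on intact plants and received colchicine in water. They met no shaken culture or organic solvent, and the plants had been checked beforehand. The ordinary calculation is therefore appropriate.

1. Count all treated buds, including those that died. Here the starting number, N, is 120.
2. Count the surviving buds, S, and use one shoot from each. Several branches from one bud could share a single doubling event.
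3. Classify each shoot against a diploid reference, keeping tetraploids, mixoploids and octoploids separate. Call the number of tetraploids T.
4. Calculate T/N, the yield per treated bud. This is the most useful figure for planning, because it includes the cost of losses.
5. Calculate T/S, the yield per survivor, and (N − S)/N, the mortality. Together they show whether the yield was limited by infrequent doubling or by poor survival.
6. Give a 95% binomial confidence interval for each proportion. Use a Wilson or exact interval, since there are few tetraploids.
7. Retest the selected shoots after further growth to confirm that they remain tetraploid.

The breeder can report T/N and its interval as the efficiency of her colchicine treatment, stating the concentration, exposure time and cultivar alongside it.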